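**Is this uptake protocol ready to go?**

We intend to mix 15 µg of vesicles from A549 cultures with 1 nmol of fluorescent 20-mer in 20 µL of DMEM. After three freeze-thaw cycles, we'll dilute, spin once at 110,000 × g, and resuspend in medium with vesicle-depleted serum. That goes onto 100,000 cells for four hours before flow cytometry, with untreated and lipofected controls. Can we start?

**Best answer**

Look at the point where you pour something away without measuring it. Whenever recovery depends on material staying put, some target can leave with the contaminant, and the final number comes out low. People counting bacteria on roots run into this: clumping strains lose much of their biofilm in the rinse, and look like weaker colonizers than they are.

Your spin is that rinse. Lipofection bypasses it, so you could get bright positive controls beside dark test wells and blame the vesicles unfairly.

Even one ultracentrifugation of a 15 µg prep can take away nearly all the vesicle-associated signal. The vesicles probably aren't recovered, although cargo release may contribute. The evidence is limited, but I wouldn't keep that step without comparing fluorescence on latex capture beads before and after it.

Instead, add all 20 µL directly to the cells, making 250 µL in total. Keep your controls, and add wells with the same buffer and 4 µM free oligo. Match the input, since most oligo probably never loads. Your vesicle-dependent signal is the loaded-vesicle fluorescence minus the free-oligo fluorescence.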